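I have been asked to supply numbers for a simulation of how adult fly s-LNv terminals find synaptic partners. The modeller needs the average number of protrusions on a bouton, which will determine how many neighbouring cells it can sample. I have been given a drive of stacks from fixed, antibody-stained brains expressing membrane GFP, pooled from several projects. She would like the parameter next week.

Her contact rates will inherit any error in my count. These boutons have abundant thin filopodia in life and lose them on fixation, however intact the arbor appears, so the archive would make her terminals explore too little. I need fresh brains, unfixed and in saline, with native fluorescence recorded within roughly 15 minutes of dissection. I will divide filopodia by boutons for each brain, then average across brains. I should standardise and report circadian time, temperature and reporter, since the last two may also shift remodelling. I will label the estimate as coming from explants.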